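In some cell lines, fluorescent parkin gathers on damaged mitochondria in just one or two large spots. An inhibitor can shrink and dim these without changing their number, so counting understates its effect, which area and brightness reveal. The general difficulty is that one detected object may hold any amount of crowded material.

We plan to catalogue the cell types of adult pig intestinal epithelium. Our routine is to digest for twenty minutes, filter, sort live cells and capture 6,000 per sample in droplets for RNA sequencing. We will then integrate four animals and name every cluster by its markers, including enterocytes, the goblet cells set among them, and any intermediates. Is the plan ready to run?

Nothing in this routine asks how much each detected object contains. When an instrument cannot resolve touching units, it credits their pooled signal to one of them. The barcode corresponds to the spot, and its transcript count to the brightness. Here, though, the contents can differ in kind, so size alone is an incomplete check. A goblet cell stuck to an enterocyte would enter the catalogue as an intermediate.

The plan therefore needs another step. Estimated doublet rates in dissociated epithelia can be around 30% even after sorting, probably because tight junctions resist digestion. The figure for pig intestine must be checked, and the manufacturer's rate, which covers chance encounters, cannot supply it.

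Before integration, cluster each animal separately and regard mixed clusters as suspect. Make a synthetic doublet by averaging the two parents' mean normalized profiles. Remove a cluster as putative doublets if it correlates with this at 0.99 or above, has more transcripts and genes than both parents, lacks distinctive markers, and collects DoubletFinder calls, starting from an expected rate of 20%.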